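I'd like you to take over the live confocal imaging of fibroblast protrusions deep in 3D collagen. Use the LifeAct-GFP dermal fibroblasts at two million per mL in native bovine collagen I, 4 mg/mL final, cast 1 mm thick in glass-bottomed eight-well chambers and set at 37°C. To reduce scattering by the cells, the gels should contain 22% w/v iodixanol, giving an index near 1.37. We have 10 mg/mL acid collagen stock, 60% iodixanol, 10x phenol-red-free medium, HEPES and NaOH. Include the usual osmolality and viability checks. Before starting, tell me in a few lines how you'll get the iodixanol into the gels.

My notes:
The obvious route is to mix it in before casting. Each millilitre would take 400 µL collagen, 367 µL iodixanol stock and 100 µL 10x medium, leaving 133 µL for HEPES, NaOH and cells. That is tight but workable with a concentrated suspension. Iodixanol is nonionic, so neutralisation should behave normally too.

But this is a density gradient medium. At 22% the mixture will be about 1.12 g/mL, while fibroblasts are nearer 1.06, so they will rise until the collagen traps them. Would they move enough to matter? A cell of 8 µm radius would climb roughly 10 µm per minute even in a solution fifty times as viscous as water. If setting takes ten to twenty minutes, that could empty the bottom 100 to 200 µm, much of what the objective can reach, and collect cells at the top surface. I don't know this batch's viscosity or setting time, so it is a risk, but osmolality and viability checks would never reveal it.

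Adding it after setting avoids that, and lets the fibrils assemble under their usual conditions. Will it get through a millimetre? At about 1.5 kDa it is tiny compared with the pores, and diffusion from the top should be nearly complete in two hours. By then the cells are caged and cannot float. The same mobility means plain medium would wash it out, and the gel's own water will dilute the first overlay, so I need exchanges. I'm confident enough in this to skip comparing the two routes.

My reply will be: "I'll cast the gels without iodixanol, because at 22% the cells may float upward before the collagen sets. Once they have set, I'll diffuse it in using 22% iodixanol in isotonic phenol-red-free medium, with three changes of about four gel volumes, ninety minutes each. The same medium will stay on throughout imaging to hold the index near 1.37, and I'll run the osmolality and viability checks under those final conditions."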